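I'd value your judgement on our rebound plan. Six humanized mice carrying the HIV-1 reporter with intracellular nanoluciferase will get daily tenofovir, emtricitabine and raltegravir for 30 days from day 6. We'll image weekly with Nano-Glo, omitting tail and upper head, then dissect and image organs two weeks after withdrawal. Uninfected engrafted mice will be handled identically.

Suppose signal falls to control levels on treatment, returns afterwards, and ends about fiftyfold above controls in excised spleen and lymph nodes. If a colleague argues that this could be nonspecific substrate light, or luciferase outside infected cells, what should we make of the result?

Let me see whether either explanation could produce that pattern. The substrate does give a little light on its own, but your uninfected mice have the same graft, substrate and handling, so that is already in the baseline. I can't see it rising fiftyfold, or disappearing and returning in step with antiretroviral treatment.

What about stray enzyme? The reporter is intracellular, so it would have to come from the inoculum or leak from infected cells. Anything left from the inoculum should have faded, and you saw the signal reach control levels before it came back. Dying cells might release a little afterwards, but that still requires renewed infection, and a small protein entering the blood would be diluted and cleared, with no obvious reason to concentrate in spleen and nodes. Those are also where the target cells live, and imaging them excised confirms the source of the light.

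So neither objection holds up here. I'd report this as viral rebound after withdrawal, with reporter-expressing infected cells in the spleen and lymph nodes.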